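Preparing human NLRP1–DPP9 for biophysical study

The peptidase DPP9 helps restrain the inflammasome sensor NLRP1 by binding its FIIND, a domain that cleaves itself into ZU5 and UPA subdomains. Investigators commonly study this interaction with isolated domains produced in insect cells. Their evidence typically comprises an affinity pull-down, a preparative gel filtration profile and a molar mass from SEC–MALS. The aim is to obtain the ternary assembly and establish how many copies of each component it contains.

The assembly comprises DPP9, a complete FIIND and an additional free UPA, which must be expressed from its own construct. Autocleavage breaks the backbone without separating the subdomains, and the product melts only near 70 °C. In cells, UPA release depends on degradation of NLRP1's N-terminal portion. Improving cleavage is therefore no substitute.

Omitting free UPA gives a deceptively promising purification, because FIIND alone captures DPP9 and coelutes with it. This interaction exchanges rapidly and has a Kd of about 2–4 µM. Fractional occupancy is F/(Kd + F), where F is free FIIND, so dilution to 0.5 µM leaves roughly one site in seven filled. SEC–MALS then detects essentially bare DPP9 and a little FIIND.

The procedure has five steps.

1. Coinfect cells with viruses for DPP9, protease-cleavable GST–FIIND (residues 1064–1376) and SUMO–UPA. Join SUMO directly to residue 1213 so that host proteases generate the native terminus, which enters the DPP9 active site.
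2. Choose M1184V FIIND where possible, as it is almost entirely monomeric. Wild type works but yields largely uncleaved oligomers that carry some DPP9.
3. Capture on glutathione resin, cleave off GST and perform gel filtration, rejecting void and oligomer fractions.
4. Reinject at 0.5–1 mg/ml for SEC–MALS, and fit the two parts of the double peak independently.
5. Allow 200 kDa per DPP9 dimer, 35 per FIIND and 18 per UPA. A leading mass of 250–265 kDa fits one FIIND and one UPA per dimer. DPP9 alone gives 190–200 kDa, and loading both protomers would give about 306 kDa.

Results are not uniform across laboratories, so always verify that the heavier species disappears when SUMO–UPA is omitted. The stoichiometry rests on partly resolved peaks and may differ at other concentrations or on cryo-EM grids. Rodent proteins and the more tightly binding full-length NLRP1 may also behave differently.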